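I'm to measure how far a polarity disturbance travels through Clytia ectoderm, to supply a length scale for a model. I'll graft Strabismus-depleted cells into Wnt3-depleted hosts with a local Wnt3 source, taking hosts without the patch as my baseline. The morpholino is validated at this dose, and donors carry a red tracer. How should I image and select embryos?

Weak knockdown would be the usual worry, but the dose is validated. What bothers me is that my baseline lacks the whole insert, when I care about just one of its properties. Anything that inserted material does will be booked to that property. Phosphatase arrays have this trouble: compared with buffer, even a catalytically dead enzyme can appear to find substrates, for unknown reasons.

My equivalent of dead enzyme is a graft without knockdown, and in Clytia that isn't always inert. If it integrates badly, it can act as an aboral pole, probably by straining the tissue or changing adhesion. Host cells relay the effect a long way, so I could overestimate my length scale.

I'll therefore add control grafts, mount everything uncompressed, and collect actin stacks deep enough for side views. With the basal body channel hidden, I'll flag bulges, rosettes and rings of elongated cells. Only flush grafts will feed the model. Around those I expect aboral reversal, with normal oral and lateral neighbours. I'll also log distance from the Wnt3 source, since a nearby graft may show no reversal, and mustn't be entered as zero range.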